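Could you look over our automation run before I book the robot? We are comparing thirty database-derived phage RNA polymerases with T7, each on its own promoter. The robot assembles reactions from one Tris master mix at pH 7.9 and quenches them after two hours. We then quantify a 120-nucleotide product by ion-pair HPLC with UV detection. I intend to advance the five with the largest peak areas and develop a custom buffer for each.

Add a second master mix at pH 6.5 before you select those five. HPLC measures the RNA accurately, but it cannot reveal what an enzyme would have made in another buffer. Certain phage polymerases have a tight optimum around 6.5 and lose half to five-sixths of their output under T7 conditions. They would be eliminated before your buffer development began, and a pH 7.0 mix might not rescue them.

1. Prepare 40 mM MES at 6.5 and HEPES at 7.5, since Tris cannot cover both. Confirm pH in the complete mixes at 37 °C.
2. Run every enzyme and T7 in each. Include a HEPES versus Tris control at 7.5.
3. Convert full-length peak areas to mass, and divide each candidate's better yield by T7's better yield.
4. Give low producers a pH 6–9 series at half-unit spacing before removal, widening it if the top yield is at a boundary.
5. Verify the finalists by purified mass and a denaturing gel.

The basis for this is limited and mostly fluorescence data, so let your paired injections show the size of any gain.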